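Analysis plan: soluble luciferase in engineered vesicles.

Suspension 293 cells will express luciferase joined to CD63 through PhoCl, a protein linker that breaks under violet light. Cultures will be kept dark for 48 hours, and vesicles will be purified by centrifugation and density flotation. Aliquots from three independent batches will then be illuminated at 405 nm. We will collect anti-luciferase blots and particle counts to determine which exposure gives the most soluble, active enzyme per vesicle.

We will load first and trigger release after purification, as proposed. That order is a poor choice for NS3 self-cleaving linkers held in check by asunaprevir, since their cleavage stalls in isolated vesicles and drug-free production is needed to obtain free cargo. Our linker is broken by light, which passes through the vesicle membrane. No protease has to recover from inhibition, so there is no reason to allow cleavage during culture.

Each batch will be divided across a series of exposures, with one aliquot kept dark. Temperature and the interval between illumination and sampling will be held constant. Using unsaturated blots, we will calculate the cleaved fraction as free signal divided by free plus fusion signal. We will also report free signal and luciferase activity per particle, because long exposures may damage the enzyme.

Proteinase K treatment with and without detergent will test whether the product is enclosed. Batches will be the unit of replication, and we will select the shortest exposure at which cleavage levels off while activity is preserved.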